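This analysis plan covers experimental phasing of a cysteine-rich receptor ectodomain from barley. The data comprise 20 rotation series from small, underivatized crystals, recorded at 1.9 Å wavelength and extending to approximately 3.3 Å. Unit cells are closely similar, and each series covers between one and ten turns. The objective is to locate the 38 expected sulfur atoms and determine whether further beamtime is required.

The primary merge will use phenix.scale_and_merge on all consistently indexed, unmerged series, with Friedel mates separate. Local scaling and anomalous weighting are specified because conventional scaling can leave errors that mask a 1% signal, wrongly suggesting inadequate crystals. We will set minimum_datafile_fraction below the smallest-to-largest ratio of observation counts so that short series contribute.

No series will be excluded solely for lacking anomalous correlation. BLEND clusters will also be merged in Phenix and will replace the full set only if phenix.anomalous_signal and SHELXC clearly favor them.

SHELXD will run for up to 10,000 trials, initially truncated where d″/σ declines to about 1.3–1.4. Acceptance requires a distinct high-scoring population in CCall against CCweak, followed by successful density modification.

Beamtime will be requested only if the Phenix merge remains weak. Additional collection will use long, low-dose sweeps and target several-hundredfold multiplicity and overall I/σ well above 100. These targets are provisional.

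Because the approach has not been widely validated, AIMLESS and XSCALE merges will undergo identical searches for comparison.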